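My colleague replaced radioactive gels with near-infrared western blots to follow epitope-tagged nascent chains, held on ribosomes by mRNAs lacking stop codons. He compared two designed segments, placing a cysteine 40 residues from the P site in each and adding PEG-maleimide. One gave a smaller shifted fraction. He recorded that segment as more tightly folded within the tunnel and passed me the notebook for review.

The conclusion could be backwards. Residue 40 is probably outside in both constructs, where labelling reaches a construct-specific maximum however the bands are detected. That maximum can be lower for an extended chain. He should scan single cysteines from 45 inward to 20 in steps of five, extending the scan until both ends flatten. He should then divide each shifted fraction by that construct's plateau and locate the crossing of one half. The segment crossing farther from the P site is more compact. His present blot establishes accessibility alone.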